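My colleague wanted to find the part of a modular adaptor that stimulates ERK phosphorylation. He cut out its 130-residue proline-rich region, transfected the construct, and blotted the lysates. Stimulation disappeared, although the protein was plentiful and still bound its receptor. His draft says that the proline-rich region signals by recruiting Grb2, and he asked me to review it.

Scan that region and both flanks with contiguous deletions of 10 to 25 residues, and test whether a fragment lacking the region signals alone. Your large cut could have disabled a neighboring segment while sparing expression and receptor binding. If only a flanking deletion stops signaling, and that flank works independently, credit the flank. Wherever a small deletion stops signaling, restore the length with scrambled or unrelated residues, checking each activity separately. Recovery suggests a spacer. Until then, leave Grb2 out and write only that the mutant fails to stimulate ERK.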